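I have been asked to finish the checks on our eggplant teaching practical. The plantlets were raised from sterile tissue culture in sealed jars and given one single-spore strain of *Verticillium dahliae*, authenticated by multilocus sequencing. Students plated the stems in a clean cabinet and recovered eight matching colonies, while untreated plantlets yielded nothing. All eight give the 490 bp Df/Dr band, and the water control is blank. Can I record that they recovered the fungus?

With field isolates I would hesitate, because Df/Dr can give the same band from *Gibellulopsis nigrescens*, a lookalike with overlapping hosts, and from some other *Verticillium* species. I would then need to sequence ITS and place it among trusted references. That problem requires some way for an unknown fungus to reach the plate, though. These plantlets were sterile, only one authenticated strain entered the jars, and nothing grew from the untreated ones. Appearance and the band are enough here. I will record all eight as recovered *V. dahliae*.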